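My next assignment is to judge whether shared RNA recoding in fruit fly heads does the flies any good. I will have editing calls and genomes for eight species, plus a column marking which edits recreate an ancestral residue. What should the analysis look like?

An ancestral G records only that G once worked, so that column can't identify mere compensation. Cephalopod labs get opposing answers on whether recoding sites become G less than synonymous edited sites, and flies need their own check. I'll vary species and ancestral editing criteria, excluding each tested descendant from the calls. Then I'll try bounding how many sites must prefer G were editability useless, predicting their substitutions from neighbouring and remote unedited adenosines. If substitutions consistently fall short, I'll report group-level support for useful editability. If the gap closes or inverts, I'll report what changed it and estimate no adaptive share.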